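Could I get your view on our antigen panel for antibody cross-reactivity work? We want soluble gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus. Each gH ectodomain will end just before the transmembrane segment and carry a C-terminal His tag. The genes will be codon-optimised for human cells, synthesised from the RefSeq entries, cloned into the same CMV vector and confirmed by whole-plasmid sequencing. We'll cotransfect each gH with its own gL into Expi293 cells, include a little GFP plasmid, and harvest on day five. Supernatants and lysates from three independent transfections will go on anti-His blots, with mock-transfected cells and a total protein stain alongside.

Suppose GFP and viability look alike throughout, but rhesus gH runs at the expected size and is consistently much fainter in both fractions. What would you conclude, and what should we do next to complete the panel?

That pattern would show that this rhesus construct pair yields less gH, but I wouldn't yet conclude that the viral protein is inherently hard to make. Similar GFP and viability argue against poor transfection or toxicity. A simple secretion block should leave plenty in the lysate, and the expected size with a C-terminal tag rules out premature termination. The shared vector and codon optimisation make transcription or codon usage less likely explanations, and the same tag should be detected comparably on denaturing blots.

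Low levels in both fractions fit poor folding followed by degradation. Because gH relies on gL to fold and leave the cell, the fault could lie in either chain, and your blot cannot see gL.

Both chains also need to have the sequence that a working virus uses, which nothing in your workflow tests. Whole-plasmid sequencing confirms that you received what you ordered, while a RefSeq entry can rest on a single genome and carry a sequencing error, an unusual variant or a misannotated start. A few wrong residues could destabilise the complex without shifting the band, and would do so in every transfection. I can't say that these entries are wrong, but scaling up a faulty antigen would risk making lost antibody binding look like a real species difference.

Before making more, align the rhesus gH and gL proteins against any independently sequenced rhesus isolates, with EBV and related viruses for comparison. Look for altered signal peptides, missing conserved cysteines and residues or short stretches peculiar to the reference. If you find a discrepancy, rebuild that gene from the independently supported sequence and compare it with the original. If both hold up, cotransfect each gH with each gL, since rescue by EBV gL would point to rhesus gL as the chain to fix.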